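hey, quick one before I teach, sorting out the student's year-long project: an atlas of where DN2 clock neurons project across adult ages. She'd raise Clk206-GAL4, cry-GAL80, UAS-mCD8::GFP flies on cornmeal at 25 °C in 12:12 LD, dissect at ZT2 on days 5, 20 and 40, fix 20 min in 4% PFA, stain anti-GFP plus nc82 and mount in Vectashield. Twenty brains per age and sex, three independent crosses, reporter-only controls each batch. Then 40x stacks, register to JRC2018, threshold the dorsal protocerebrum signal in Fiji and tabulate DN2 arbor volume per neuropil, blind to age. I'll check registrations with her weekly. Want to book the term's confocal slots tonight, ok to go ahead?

The atlas depends on whether the thresholded GFP belongs to DN2 neurons. Much of the surrounding design is well covered. Dissecting at ZT2 holds daily remodelling of clock arbors constant, the fixation and nc82 staining suit JRC2018 registration, and weekly checks should catch poor warps. Reporter-only controls will reveal leaky UAS expression and antibody background.

Those controls cannot show which cells the GAL4 labels, however. A Clk promoter fragment combined with cry-GAL80 selects for cells that have driver activity and too little GAL80 to suppress it. DN2s fit that description, but they are not the only CRY-negative clock neurons. Some LNds, DN1ps and many DN3s also lack CRY, and any that express this driver could remain labelled, as could non-clock cells. Nothing stated establishes that only DN2s remain.

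This matters because there are only about two DN2s per hemisphere, and those other clock neurons send processes into the same dorsal territory. Even a few extra cells could contribute much of the measured volume. Thresholding cannot assign overlapping fibres to their cell bodies, and registration would simply align the mixture. If GAL4 or GAL80 expression shifts with age, a change in which cells are labelled could also pass for DN2 remodelling.

There is therefore a serious risk of spending the year mapping a mixed population, although the exact pattern in this stock is uncertain. Book only a few pilot sessions tonight, and make the full booking conditional on one check of cell identity. Co-stain GFP with PER or TIM near ZT0 in young flies and the oldest available, count the labelled cell bodies, and follow their fibres dorsally. If other cells contribute, the atlas needs a more specific driver or sparse labelling traced from identified DN2s.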